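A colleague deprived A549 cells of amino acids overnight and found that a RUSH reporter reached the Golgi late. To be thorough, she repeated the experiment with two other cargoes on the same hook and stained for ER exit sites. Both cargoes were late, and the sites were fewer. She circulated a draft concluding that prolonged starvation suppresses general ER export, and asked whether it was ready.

The conclusion is premature. All three cargoes need biotin uptake and unhooking, so starvation could delay them together without slowing export. Exit-site counts can also fall while transport recovers. She should add a self-aggregating FKBP cargo released by its synthetic ligand, and measure the accumulation of natively tagged ERGIC-53 in new puncta, which needs no trigger. Each assay should cover fed, briefly starved and overnight-starved cells. General suppression requires slowing in all three assays. If only RUSH stays delayed, she should report a cargo- or assay-specific effect.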